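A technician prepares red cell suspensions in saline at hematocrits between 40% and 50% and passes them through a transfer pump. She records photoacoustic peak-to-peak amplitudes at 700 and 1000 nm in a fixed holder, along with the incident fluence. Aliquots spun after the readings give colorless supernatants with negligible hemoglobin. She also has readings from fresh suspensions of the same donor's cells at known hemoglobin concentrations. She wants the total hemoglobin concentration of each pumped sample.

Near-infrared amplitude can understate total hemoglobin when some cells in a concentrated suspension have burst, because the apparent concentration then follows the cells that remain intact. Pumping can cause such damage, but these supernatants contain virtually no hemoglobin. The pigment is still inside the cells, so the ordinary calculation applies.

Start with the source of the signal. An absorbed light pulse produces an initial pressure p = Γ·μa·F, where Γ describes the conversion of heat to pressure, μa is the absorption coefficient and F is the local fluence. Hold temperature and geometry fixed, and divide each amplitude by incident fluence and receiver gain. The resulting values, P1 at 700 nm and P2 at 1000 nm, are approximately proportional to absorption.

Next, treat the two forms of hemoglobin as the main absorbers. Let d1 and d2 be the tabulated extinction coefficients of deoxyhemoglobin, and let o1 and o2 be those of oxyhemoglobin. Their contributions add:

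P1 = d1·a + o1·b

P2 = d2·a + o2·b

Here a and b are the deoxygenated and oxygenated concentrations in instrument units. Define D = d1·o2 − d2·o1, and eliminate each unknown in turn:

a = (P1·o2 − P2·o1)/D

b = (P2·d1 − P1·d2)/D

Choosing wavelengths on opposite sides of 800 nm keeps these equations well separated, since a different form absorbs more strongly on each side.

Now add the components to obtain T = a + b. A fresh suspension of known concentration C0 gives T0 with the same instrument factor, which cancels in the ratio:

C = C0·T/T0

Finally, plot T against concentration for all the fresh suspensions. If light attenuation bends the plot, read the unknowns from that curve. Report the results as total hemoglobin, with no adjustment for lysis.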